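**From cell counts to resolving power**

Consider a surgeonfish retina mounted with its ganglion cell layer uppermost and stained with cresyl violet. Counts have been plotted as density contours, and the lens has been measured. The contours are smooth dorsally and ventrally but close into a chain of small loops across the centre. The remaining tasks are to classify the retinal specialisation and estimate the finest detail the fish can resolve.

Such a chain should be treated as a possible preparation artefact. Vitreous can resist removal along the central meridian, leaving the most crowded cells understained. A streak then seems discontinuous and may lose half to two-thirds of its apparent peak, despite sound peripheral counts. These proportions are only loosely established.

Before classifying or calculating, move the microscope field from the dorsal margin through the centre to the ventral margin, watching stain intensity. If cells fade centrally, start again with a spare retina, clearing its vitreous gently and completely. Report separate peaks only when evenly stained preparations reproduce them.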